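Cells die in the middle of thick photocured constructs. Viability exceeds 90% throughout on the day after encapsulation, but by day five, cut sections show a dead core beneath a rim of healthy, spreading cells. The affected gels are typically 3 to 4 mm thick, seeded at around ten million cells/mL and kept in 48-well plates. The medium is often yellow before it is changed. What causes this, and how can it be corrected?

The core is most likely starved of oxygen and nutrients. At ten million cells/mL, the outer cells consume oxygen faster than it diffuses inward, often leaving only a few hundred micrometers well supplied. Yellow medium shows that acid is accumulating too. Good viability throughout on day one argues against curing damage.

Make these changes, in order of importance:

1. Cast gels 0.5 to 1 mm thick, since halving the thickness cuts diffusion time fourfold.
2. Move them to 12-well plates with about 2 mL of medium, and change it every day or two, before it yellows.
3. Reduce seeding to two to five million cells/mL if the biology allows.
4. Expose the underside using a mesh or permeable insert, and shake gently at around 50 to 80 rpm.

To confirm the cause, compare thin and thick gels under the improved feeding, alongside your current setup, and stain cross sections on days one and five. If feeding alone rescues the core, medium exhaustion dominated. If only thin gels survive throughout, diffusion distance is the limit. Cut before staining so the dyes reach the center.

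If you need the full thickness and density, cast channels about 1 mm apart around removable needles or sacrificial gelatin and perfuse them, because extra medium alone is unlikely to be enough.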